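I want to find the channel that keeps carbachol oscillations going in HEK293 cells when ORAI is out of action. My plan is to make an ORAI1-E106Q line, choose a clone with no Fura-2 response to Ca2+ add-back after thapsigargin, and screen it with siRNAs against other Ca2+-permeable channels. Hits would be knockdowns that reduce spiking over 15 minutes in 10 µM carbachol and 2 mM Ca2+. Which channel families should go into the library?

You are choosing the clone by add-back but screening it by oscillations. In HEK293 cells, E106Q flattens the first while only partly inhibiting the second, so there may be no other channel to find. Deleting all three ORAI isoforms makes these oscillations run down.

Test the clone before ordering anything. Record control and confirmed mutant-expressing cells for 15 minutes under your screening conditions, each with and without 5 µM Gd3+ to stop entry. Most untreated controls should oscillate, every group should fire an initial spike, and Gd3+ should make the controls run down. Fix the assay if any of these fails.

Then look at late spiking in the clone. If it runs down like Gd3+-treated controls and Gd3+ adds nothing, the block is functionally complete, and you have no sustained spiking to screen. If Gd3+ reduces late spiking, the block is partial. That reveals remaining entry without identifying the channel carrying it.

Hold off on the library, and buy it only if sustained, entry-dependent spiking survives an ORAI1/2/3 triple knockout in your conditions.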